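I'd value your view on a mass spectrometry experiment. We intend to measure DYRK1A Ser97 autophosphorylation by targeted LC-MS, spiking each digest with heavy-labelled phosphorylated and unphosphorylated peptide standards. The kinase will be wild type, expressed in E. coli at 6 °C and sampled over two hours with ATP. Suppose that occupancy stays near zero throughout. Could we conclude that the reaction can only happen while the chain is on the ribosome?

Most people would ask whether the phosphopeptide is being lost or ionising badly, but your heavy standard will reveal either problem.

The part I would question is using one broad intervention to pause one particular reaction. If that reaction comes late in a sequence, the intervention may have interrupted the sequence further upstream. Failure to restart then says little about where or when the reaction can occur.

Your intervention is the cold, and the upstream event is probably activation-loop tyrosine phosphorylation, which Ser97 appears to require. By immunoblot, cold-expressed wild type gains no p-Ser97 with ATP. Your instrument might detect traces that a blot misses, but I would expect a similarly flat course, since changing the detector doesn't change the protein. You would risk attributing to the ribosome a limitation of your starting material.

Purified DYRK1A can make this modification if it carries Y319E or Y319D and has been expressed at about 6 °C. Avoid the matching changes at Tyr321, which cause aggregation. Induce Y319E with 1 mM IPTG for 24 hours at 6 °C, keep the purification cold, and use no phosphatase. Run it alongside wild type at 37 °C for two hours, with and without 100 µM ATP. Occupancy should rise only in the mutant given ATP, and blotting an aliquot will let you check that the two methods agree.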